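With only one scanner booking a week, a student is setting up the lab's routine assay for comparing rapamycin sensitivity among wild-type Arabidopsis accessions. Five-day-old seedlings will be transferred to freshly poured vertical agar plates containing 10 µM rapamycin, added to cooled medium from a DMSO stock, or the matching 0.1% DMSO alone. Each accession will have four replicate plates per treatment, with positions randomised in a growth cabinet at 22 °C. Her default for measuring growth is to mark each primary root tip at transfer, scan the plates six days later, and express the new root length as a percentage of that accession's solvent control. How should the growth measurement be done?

The measurement must separate differences in drug response from other differences among accessions. Marking the tip at transfer removes initial root length, the matched control accounts for DMSO and baseline growth rate, and randomised replicate plates handle cabinet position.

A single six-day length, however, represents sensitivity well only if inhibition is reasonably steady throughout. Adding rapamycin to cooled, fresh medium protects it at the start, but it degrades in water and will then spend six days at 22 °C in a lit cabinet. Arabidopsis also responds only weakly to rapamycin, so even 10 µM cannot be assumed to leave a comfortable excess. Inhibition may therefore fade, and nothing in the design establishes that it lasts.

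The possible cost is easily estimated. At a constant control growth rate, 40% inhibition for two days followed by full recovery gives a final length of 87% of control. An accession inhibited by only 13% throughout gives the same result, despite a threefold difference in initial response. Since young roots usually accelerate, the later days would weigh even more heavily, and by different amounts in different accessions. Fast control roots might also approach the bottom of the plate, further shrinking the apparent effect. More replicates would resolve none of this.

Growth therefore needs to be resolved in time. An earlier endpoint would require guessing the right window, and daily scans are unavailable. Pen marks, however, store the time course on the plate until it can be scanned.

The student should mark each root tip at transfer and at the same time every day, handling both treatments alike, then scan once on day six and measure the successive segments. Each day's elongation should be expressed as a percentage of that accession's solvent control for the same day, and accessions compared over one common window, before any recovery or contact with the plate bottom.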